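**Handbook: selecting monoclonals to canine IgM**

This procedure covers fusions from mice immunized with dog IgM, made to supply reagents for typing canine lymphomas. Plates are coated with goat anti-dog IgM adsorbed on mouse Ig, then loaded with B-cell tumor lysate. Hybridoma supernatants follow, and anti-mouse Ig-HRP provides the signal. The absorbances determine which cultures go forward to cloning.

1. **Run irrelevant mouse IgM and IgG at supernatant concentrations, with and without lysate.** The coat may bind mouse IgM through shared μ epitopes, since adsorbents consisting mostly of IgG leave anti-μ antibodies behind. Any IgM secretor would then look positive. Signal requiring coat but no lysate reveals this.
2. **Screen duplicate plates with protein G-HRP, coating them with F(ab')2 anti-dog IgM.** This is the essential safeguard, because protein G ignores IgM. It binds intact goat IgG, so the fragment is necessary.
3. **Keep the anti-mouse Ig plates.** Protein G can miss weak IgG hits.
4. **Isotype positives and repeat without lysate.** Lysate-dependent wells seen by both detectors are IgG candidates. Test IgM clones on directly coated antigen, since the sandwich cannot classify them.
5. **Confirm on purified dog IgM and on IgM-positive and IgM-negative cells.** Other lysate proteins may be co-captured.

This precaution is extrapolated from limited experience with human IgM, so repeat step 1 for each antiserum lot.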